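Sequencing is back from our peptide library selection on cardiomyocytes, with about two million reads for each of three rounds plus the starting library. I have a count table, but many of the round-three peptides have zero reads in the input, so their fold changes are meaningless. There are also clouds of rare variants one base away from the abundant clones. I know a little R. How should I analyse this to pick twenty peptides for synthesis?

I'd rank on round-three abundance and growth across rounds, and drop the input as a denominator. Two million reads sample only a sliver of most libraries, so those zeros are expected. Use the input just to flag clones that started out overrepresented.

First collapse the clouds, which are mostly PCR or sequencing errors, at the DNA level. Working down from the most abundant sequence, use the stringdist package to merge neighbours one base away with under about 1 to 2% of the parent's count. Apply the same mapping to every round, keeping any variant that clearly outgrows its parent, then translate. DADA2 is a good alternative if you have the FASTQ files.

Keep peptides with at least 100 round-three reads, add one to each count, convert to counts per million and calculate log2 changes between successive rounds. Favour those rising at both steps. Without replicate selections, skip the p-values. Check the top few hundred with SAROTUP for known plastic binders and fast propagators, then group them into families with GibbsCluster or by eye.

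I'd order about twelve leaders from different families, five rarer but steeply rising peptides, and three scrambled controls for your favourites. Match the displayed format, including any disulfide, and put the label at the end that joined the phage. If you can, first test individual phage clones on cardiomyocytes and an unrelated cell type, since enrichment alone doesn't show selectivity.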